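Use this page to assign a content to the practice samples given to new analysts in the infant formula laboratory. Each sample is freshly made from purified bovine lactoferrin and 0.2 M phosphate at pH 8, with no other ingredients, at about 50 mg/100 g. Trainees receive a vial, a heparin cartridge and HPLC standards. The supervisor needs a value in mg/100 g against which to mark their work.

Follow the ordinary phosphate procedure. Low recovery becomes a concern in foods, whose components can associate with lactoferrin and whose calcium can impede capture. When a food returns too little of a spike, pH 6.0 phosphate with urea, NaCl, EDTA and Tween 20 is worth using. These vials contain just protein and buffer, so they need neither additives nor repeated extraction.

1. Weigh about 2 g of solution and record the exact mass, because the answer is expressed by weight.
2. Make up to 10 mL with the same phosphate, mix gently and check the pH. The protein is already dissolved, leaving no residue to spin down.
3. Load 5 mL onto an equilibrated heparin cartridge. Put a known standard through a second cartridge as the routine check that binding works at this phosphate strength.
4. Wash away unbound material, then elute with buffer containing 1 M NaCl, since high salt releases lactoferrin. Record the eluate volume. About 5 mL should put the concentration near the middle of the calibration range.
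5. Inject onto a wide-pore C4 column, which suits large proteins. Separate with water and acetonitrile, each carrying 0.1% trifluoroacetic acid, and monitor 280 nm.
6. Calibrate from 10 to 250 µg/mL. Accept the line only if r² reaches 0.995, as every result depends on it.
7. Convert to mg/100 g with C × V × D / (10 × m). C is the eluate's concentration in µg/mL, V is its volume in mL, and m is the grams weighed. D is 2, because half the diluted sample was loaded.
8. If the control passes, assign that value as heparin-binding lactoferrin.

When trainees move on to real products, have them check spike recovery in each. Laboratories have had mixed success with foods, particularly partially hydrolysed formula.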